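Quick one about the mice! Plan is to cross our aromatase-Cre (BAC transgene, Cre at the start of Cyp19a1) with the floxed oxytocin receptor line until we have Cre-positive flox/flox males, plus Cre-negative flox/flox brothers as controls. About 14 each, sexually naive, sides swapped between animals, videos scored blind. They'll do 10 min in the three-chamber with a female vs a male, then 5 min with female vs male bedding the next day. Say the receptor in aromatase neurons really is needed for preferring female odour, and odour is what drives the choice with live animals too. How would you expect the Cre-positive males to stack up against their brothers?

Cre permanently removes the floxed sequence from any cell that expresses it, and from that cell's descendants. Your Cre-positive males should therefore lose the receptor in aromatase-expressing cells, while their brothers keep it.

Aromatase is also expressed in the gonads, so I did wonder about germline deletion. With Cre coming from one parent, though, that would pass on one deleted allele to pups of either Cre genotype. Controls would still have a working copy from the other parent, usually enough for normal preference, and a PCR for the deleted allele would identify them. Body-wide deletion in Cre-positive embryos would broaden the knockout, but it would still remove the receptor you're assuming is required, so the prediction stays the same.

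I'd expect the brothers to spend clearly more time investigating the female and the female bedding. The Cre-positive males should show a much weaker preference in both tests, probably close to an even split. Compare preference scores directly between genotypes, and you should see the deficit on both days.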